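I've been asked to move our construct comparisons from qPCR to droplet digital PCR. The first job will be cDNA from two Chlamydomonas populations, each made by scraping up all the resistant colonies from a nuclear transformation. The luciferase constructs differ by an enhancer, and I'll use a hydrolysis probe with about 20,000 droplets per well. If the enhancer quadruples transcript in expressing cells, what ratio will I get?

The instrument is new, but the input is still a crowd whose active share nobody has counted. Rare contributors give a faint total, and any spurious signal common to both samples then drags their ratio toward one.

Here the crowd is resistant colonies, often mostly non-expressing, and the spurious part would be residual DNA or false-positive droplets. I could get well under four and undersell the enhancer. Ordinary RT-qPCR on such pools can overlook differences that luciferase picks up, probably through dilution, though the evidence is slight and labs vary. Whether droplets do better is something I must check, by seeing how far pool counts exceed parental and no-reverse-transcriptase wells.

I'll also ask for the plates before anyone scrapes them, and screen 160 random colonies per construct for luciferase, with the parent subtracted and chlorophyll as the denominator. If few are active, I'll make RNA from the best five on each side, retested and pooled by cell count. My report will mark that ratio as applying to selected clones and give the percentage expressing on a separate line.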